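When benchmarking immune cell predictions in spatial transcriptomics, it is unsafe to count every spot outside a pathologist's outlines as negative. On breast cancer sections, outlines can omit whole infiltrates, and slides with no immune outlines can still contain them. Correct detections then count as false positives.

Audit the disputed spots by blinded regrading. This recovers real infiltrates among apparent false positives, though it does not produce a complete corrected annotation.

1. Map expression-only and image-only immune estimates, weighting 50 × 50 micron image patches by their overlap with each spot. As a workable screen, look for unmarked regions where both are high.
2. Select unmarked spots where your method's predicted immune proportion exceeds the upper quartile plus 1.5 times the interquartile range.
3. Add an equal number of random other spots from the same slide, plus annotated immune spots where available.
4. Crop a 100 × 100 micron H&E image around each spot.
5. Have a second pathologist, blinded to group, predictions and original annotation, grade infiltration as low, middle or high, coded 1–3.
6. Test whether candidates grade above random spots with a one-sided Wilcoxon rank-sum test.
7. Compare candidates with annotated spots, remembering that a nonsignificant difference does not prove equivalence.

The audit works because manual annotation is often not exhaustive, while dense lymphocyte infiltrates are recognizable on H&E. Random spots supply the background grade, and annotated spots show how accepted infiltrates score. The comparison is informative whether the outlines or the predictions are at fault.

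A confirmed omission does not by itself excuse a method that scores below its baseline. The missing labels may explain the gap, but the method could also be worse elsewhere on the slide. The first thing to try is rescoring both methods with the confirmed omitted regions excluded. A gap that remains is not explained by those omissions.

These omissions are established for immune infiltrates in breast cancer, using candidates from the GIST model and H&E grading by a single second reader. For other annotators, tissues and cell types, treat completeness as unknown. Outlines remain informative, and unmarked calls can still be wrong, so where only one estimate is high, inspect the H&E and keep the labels meanwhile.

By default, keep outlined regions as positives, and have strong unmarked predictions regraded blind alongside random and annotated spots before counting them as errors.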